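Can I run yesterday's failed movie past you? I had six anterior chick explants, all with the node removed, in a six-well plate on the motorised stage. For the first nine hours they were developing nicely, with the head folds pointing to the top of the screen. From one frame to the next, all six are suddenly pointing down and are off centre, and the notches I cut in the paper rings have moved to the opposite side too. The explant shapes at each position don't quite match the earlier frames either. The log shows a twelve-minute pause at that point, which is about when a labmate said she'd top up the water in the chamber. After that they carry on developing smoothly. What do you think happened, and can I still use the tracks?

The plate was almost certainly lifted out during the top-up and put back rotated by 180 degrees. The notches moved too, so the explants didn't turn by themselves, and the shapes don't match because each stage position is now imaging the opposite well. Your tracks should be recoverable.

1. Confirm the swap. On a standard two-by-three plate, A1 exchanges with B3, A2 with B2, and A3 with B1. Rotate the first frame after the pause by 180 degrees and compare it with the last frame before the pause from its partner position. Ask your labmate too, and check which way the plate faces if it's still on the stage.

2. Working on copies, split each movie at the pause, rotate the later part and join it to its partner's earlier part. Make sure any treatment labels follow the explant.

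3. Align the two parts using the notches and ring edges, allowing only translation and rotation. Aligning on the tissue could remove real movement.

4. Retrack, or apply the same transformation to your existing coordinates. Break any links already made across the pause, since they join different explants. Use the real timestamps and leave the step across the gap out of your speed calculations.

5. Check for lost focus, tissue that has left the field, and a brief slowdown from cooling. Exclude the affected frames if necessary.

The first nine hours are usable as they stand. Tissue-level tracks should join well, but only join single-cell tracks where you can identify the cell confidently on both sides. Otherwise, analyse the two periods as separate segments, still counting six explants.

For the next run, mark one corner of the plate and the matching corner of the holder, and fill the reservoir beforehand. If it needs topping up, a syringe and tubing will let you do it with the plate in place.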